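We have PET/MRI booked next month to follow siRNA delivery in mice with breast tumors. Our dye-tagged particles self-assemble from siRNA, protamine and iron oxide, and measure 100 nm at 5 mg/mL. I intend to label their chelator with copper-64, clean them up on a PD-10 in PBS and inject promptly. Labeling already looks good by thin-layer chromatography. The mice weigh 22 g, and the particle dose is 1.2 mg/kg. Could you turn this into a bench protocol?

The most important change is to filter after the column and base your dose on what comes through. PD-10 elution in PBS can make complexes like yours form aggregates of a micron or so. These still look radiochemically pure, yet they can become stuck in pulmonary capillaries and distort your images.

On scanning day, work in this order.

1. Wash the column with about 25 mL PBS, add your reaction, and elute with PBS in portions of about 0.2 mL.
2. Read dye signal and radioactivity in each portion. Keep about 1 mL from those highest in both.
3. Send that pool through a sterile 0.22 µm PVDF syringe filter. You can expect to retain around four fifths of the material.
4. Count a known volume of filtrate, repeat the chromatography, and find the particle concentration from a fluorescence curve made with your own formulation.
5. Divide the required mass, 1.2 mg/kg × 0.022 kg = 0.0264 mg, by that concentration. A twentyfold drop from stock is plausible and would mean about 106 µL, but use your measured value.
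6. Verify that your animal protocol allows the volume and that it holds enough copper-64 for PET and enough iron for MRI.

Before then, run everything with ordinary copper. Take dynamic light scattering readings after labeling, after the column and after the filter. Go ahead only if the last shows a single population with a polydispersity index under about 0.3. A large aggregate signal beforehand need not mean poor yield, since big particles dominate scattering. On agarose, the filtrate should release siRNA only when treated with heparin.

Keep chelator loading as low as efficient labeling permits. Too much can enlarge the particles to around 200 nm, where this filter becomes unsuitable.

Support for this procedure is limited to one platform, with better organ data inferred from better sizing, so measure your own recovery during the practice run.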